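A yeast geneticist would expect that deleting the mitochondrial fission gene reveals whether fission helps mother cells retain protein aggregates. Instead, unopposed fusion builds nets that trap the aggregates by other means, and retention looks fine. The defect emerges when a fusion gene is deleted too.

A biochemist can be fooled similarly. A fragment of the protein Alix grips its partner Gag at two sites. A mutation can break one grip while the other keeps a binding test positive, so the damage shows only when each contact is tested alone. In both cases, the measurement pools two contributions, and one covers for the other.

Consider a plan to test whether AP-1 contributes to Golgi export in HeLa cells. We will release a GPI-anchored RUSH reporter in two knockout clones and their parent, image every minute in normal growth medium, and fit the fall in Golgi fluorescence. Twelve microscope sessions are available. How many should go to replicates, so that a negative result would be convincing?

No number will suffice for this design, because its curve also pools every means of exit. AP-1 corresponds to fission, or to the broken grip. Standing in for it are microtubule-dependent tubules, which carry cargo away apparently unsorted. Knockout and parent will both give time constants of roughly ten minutes, and replication will only make the wrong dismissal of AP-1 more confident.

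Spend the sessions on all three lines with and without nocodazole, given at 10 µM from four hours before release onward. Check that parental cells still export. For each independent experiment, calculate the knockout-to-parent ratio of time constants in both conditions. Expect about one without the drug and approaching two with it, and set the replicate number from the variation in that contrast over the first few experiments. Reserve a session for untreated cells coexpressing VSVG, to look for normally separate cargoes sharing tubules.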